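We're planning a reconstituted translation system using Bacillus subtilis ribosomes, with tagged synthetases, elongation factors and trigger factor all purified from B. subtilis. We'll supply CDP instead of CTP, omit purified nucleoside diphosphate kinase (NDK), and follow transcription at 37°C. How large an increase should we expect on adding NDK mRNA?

You are adding an activity to material drawn from cells that already possess it. If some remains, the response measures only the top-up. Certain rhinoceros stem cells gain nothing from a second dose of the growth factor BMP4, possibly because the first dose suffices.

Any Bacillus NDK in your preparations would act as that earlier dose. I can't predict the size, but suspect a high control and a small increase, which could make the mRNA look ineffective.

In E. coli systems, trigger factor can carry high NDK activity despite stringent repurification, and is best omitted. Whether yours does needs checking. Incubate each component at twice its working concentration with 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C, and measure ATP against a no-CTP control. If the chaperone is contaminated, leave it out and confirm that translation continues. For other contaminated components, try two stringent affinity passes, or salt and detergent for ribosomes, anticipating some loss of translation yield.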